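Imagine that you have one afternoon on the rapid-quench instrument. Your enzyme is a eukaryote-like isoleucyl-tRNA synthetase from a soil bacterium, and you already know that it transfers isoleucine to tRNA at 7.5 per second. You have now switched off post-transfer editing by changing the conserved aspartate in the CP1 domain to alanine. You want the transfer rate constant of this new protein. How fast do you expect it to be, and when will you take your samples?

Many of you will say 7.5 per second, because we changed one active site and are measuring another, a long way off. Some will add that the equivalent *E. coli* mutant transfers normally. Yet this substitution can slow aminoacylation severalfold in other orthologues, and the slowing can reach the transfer step itself. Reuse your wild-type schedule and you may stop while the curve is still climbing, leaving both amplitude and rate poorly determined.

So for this kind of enzyme, divide by three. Your working estimate is 2.5 per second. Hold it loosely, because slower transfer is established for just one orthologue and we don't know the mechanism.

Now test it. Let the enzyme form its adenylate first, then mix it with a limiting amount of labelled tRNA. The wild-type half-life is 0.693 over 7.5, or 92 milliseconds. Stop one reaction at three of those, about 280 milliseconds, and another at forty, about 3.7 seconds.

Subtract background from both, divide the first by the second, and call that f. An unaffected enzyme gives about 0.88, while one that is three times slower gives a half. Whatever you get, your estimate is k = −ln(1 − f)/t, with t equal to 0.28 seconds.

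Next, sample at a quarter, a half, one, two and four of the mutant's half-lives. At 2.5 per second, that means about 70, 140, 280, 550 and 1,100 milliseconds. Fit y = y₀ + A(1 − exp(−kt)), and make sure the product really levels off. Repeat with twice the enzyme. If k rises, binding was limiting your measurement.

Could a steady-state assay spare you the trouble? It can warn you, but turnover may be limited by product release, so it cannot give you the transfer rate. And when you move on to valine, compare it with isoleucine in this same mutant, or you may mistake the mutation's effect for selectivity.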